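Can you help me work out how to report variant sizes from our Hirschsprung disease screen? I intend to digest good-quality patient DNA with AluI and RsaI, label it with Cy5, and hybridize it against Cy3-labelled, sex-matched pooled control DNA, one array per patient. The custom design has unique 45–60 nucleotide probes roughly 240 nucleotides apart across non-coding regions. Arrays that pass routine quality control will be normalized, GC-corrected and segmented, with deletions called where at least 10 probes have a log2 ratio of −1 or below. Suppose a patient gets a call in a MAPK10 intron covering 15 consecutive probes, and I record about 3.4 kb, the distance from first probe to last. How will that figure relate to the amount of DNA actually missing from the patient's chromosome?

Fifteen probes enclose 14 intervals of about 240 nucleotides, which gives your 3.4 kb and shows that coverage within the call is about as dense as designed. Each breakpoint should lie between the last affected probe and the next normal one. With regular spacing, that adds between zero and 240 nucleotides at each end, or about 240 in total on average.

The digest could blur those edges if labelled fragments were long compared with the deletion. However, AluI and RsaI together cut roughly every 130 to 200 bases, less than your probe spacing, and a probe outside the deletion still has its target present. An altered junction fragment might disturb one edge probe, but it could not make a small lesion look like a loss of several kilobases.

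Your threshold could also trim the call. A heterozygous deletion ideally gives exactly −1, and real ratios are often somewhat compressed, so a strict cutoff can miss deletions or drop edge probes. For a call already covering 15 consecutive probes, segmentation will probably place the step to within about one probe at each end. Check that the neighbours return to about zero, since values near −0.7 would mean the deletion continues.

Finally, unique probes skip repeats, so a flanking gap could be wider than usual. An adjacent Alu would add roughly 300 bases of uncertainty and a long LINE could add several kilobases. Nothing here points to such a gap, and your design coordinates will settle it.

Your 3.4 kb should therefore be a close, slightly low estimate of the DNA missing from the affected chromosome. With normally spaced flanking probes, the deletion is most likely about 3.6 kb, within a range of roughly 3.4 to 3.9 kb. Report 3.4 kb as the minimum size and the distance between the nearest normal probes as the maximum, with both sets of coordinates. PCR across the junction followed by sequencing would give the exact size.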